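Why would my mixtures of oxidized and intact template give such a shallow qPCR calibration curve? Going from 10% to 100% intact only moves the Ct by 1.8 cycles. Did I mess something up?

Probably not. Most likely your oxidized template still amplifies. A tenfold change should give 3.3 cycles only if the damaged DNA contributes nothing. Your 1.8 cycles is what you'd get if it amplified about 21% as well as intact DNA, making your 10% mixture behave like 29%. That can happen because some strands have no lesion within the amplicon, or because the polymerase bypasses the lesions present.

To check, run the oxidized template alone beside a tenfold dilution series of intact template. I'd expect it to come up about 2.3 cycles behind an equal amount of intact DNA, with the dilutions 3.1 to 3.6 cycles apart. If the intact series is also shallow, check the blanks and melt curves for contamination or primer dimers, and dilute further to relieve any inhibition. Confirm that the two stock concentrations match, too.

For a wider range, digest first with Endonuclease III for oxidized pyrimidines or Fpg for 8-oxoguanine, both on duplex DNA. A longer amplicon helps if the damage is random. If it's a thymine glycol at a known position, try non-proofreading Taq with a primer that covers the lesion and ends one base past it, since Taq extends that end poorly. If only one strand is damaged, you'll need a strand-selective assay.

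Your present data may still be usable. Convert Ct to relative quantity and plot that against percent intact, which should give a straight line with an intercept near 0.21.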